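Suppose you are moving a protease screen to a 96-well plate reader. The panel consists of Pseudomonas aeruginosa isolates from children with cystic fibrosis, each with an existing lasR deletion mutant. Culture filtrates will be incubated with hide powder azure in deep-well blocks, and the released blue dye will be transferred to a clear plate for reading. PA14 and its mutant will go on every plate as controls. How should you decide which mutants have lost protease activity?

**Symptom to watch for:** A clinical mutant releases about as much dye as its parent, although the PA14 controls separate well.

**What it can mean:** Hide misses the lasR protease loss in some clinical backgrounds, even when casein and elastin degradation are down by about two-thirds or more. The cause is unknown. It detects the loss in PA14, so good plate controls cannot validate the other wells. The failure is known for engineered mutants of early cystic fibrosis isolates under one protocol, and your plate format needs its own check.

**What to do:**

1. Shake every parent and mutant in synthetic cystic fibrosis medium for 24 hours at 37°C.
2. Record harvest OD600, filter, and dilute the filtrates with medium to normalize for density. Thaw each aliquot only once.
3. Heat some filtrate at 95°C for 10 minutes as an inactive control.
4. Put 30 µL of each sample on a 6 mm paper disk on skim milk agar. After 16 hours at 37°C, measure the clearing diameter and subtract 6 mm.
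5. If elastin is available, you can add an established Elastin-Congo Red assay. Either substrate reveals losses that hide misses, and using both has not been shown to beat using one.
6. Include dilutions of parent filtrate to confirm that readings fall as activity falls.
7. Run the same filtrates in your hide blocks, and compare each mutant with its own parent on each substrate.

Report activity by substrate, because casein clearing reflects several enzymes, including AprA, LasB and protease IV, while elastin degradation mainly reflects LasB.

**Resolution:** Keep the hide format only for backgrounds in which it reproduces the loss under your conditions. Where casein or elastin activity drops and hide stays level, score the mutant as deficient.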